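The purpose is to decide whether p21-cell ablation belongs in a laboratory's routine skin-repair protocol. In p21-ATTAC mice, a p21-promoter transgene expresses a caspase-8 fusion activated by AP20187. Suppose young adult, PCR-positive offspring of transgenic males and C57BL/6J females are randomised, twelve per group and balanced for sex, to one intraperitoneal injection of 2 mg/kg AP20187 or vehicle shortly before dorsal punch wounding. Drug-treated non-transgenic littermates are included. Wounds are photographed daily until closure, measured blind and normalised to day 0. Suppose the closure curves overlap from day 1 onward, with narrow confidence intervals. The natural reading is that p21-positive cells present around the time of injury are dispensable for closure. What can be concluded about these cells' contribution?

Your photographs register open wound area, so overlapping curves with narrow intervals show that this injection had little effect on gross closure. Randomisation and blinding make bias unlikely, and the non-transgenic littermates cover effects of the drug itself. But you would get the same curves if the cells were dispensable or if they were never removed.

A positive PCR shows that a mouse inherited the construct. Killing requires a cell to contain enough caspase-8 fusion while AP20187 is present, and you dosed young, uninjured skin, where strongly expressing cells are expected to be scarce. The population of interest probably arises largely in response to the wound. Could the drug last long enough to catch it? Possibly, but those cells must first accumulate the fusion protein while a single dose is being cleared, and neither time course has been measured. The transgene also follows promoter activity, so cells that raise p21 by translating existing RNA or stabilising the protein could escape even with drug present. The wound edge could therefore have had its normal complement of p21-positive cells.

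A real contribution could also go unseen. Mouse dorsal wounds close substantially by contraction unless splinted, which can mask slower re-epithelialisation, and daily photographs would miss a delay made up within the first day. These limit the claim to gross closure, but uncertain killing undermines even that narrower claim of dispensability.

Since so much rests on killing, it matters what dose of the construct your mice inherited. With a transgenic father and a wild-type mother, each has it on one chromosome only. Even a cell with an active promoter and plenty of drug might then hold too little fusion protein to trigger apoptosis.

The pedigree raises that possibility without settling it. What follows is empirical knowledge that no argument would supply: homozygous p21-ATTAC mice can show visibly larger wounds for the first few days after one 2 mg/kg dose, while heterozygotes may heal like controls. The data are sparse and partly disputed, and weak expression has been inferred as the reason without being proved, so you should see whether the difference holds in your hands.

Your experiment is therefore inconclusive about these cells. Hold the protocol decision until you have repeated the same injection and photography in homozygotes, with heterozygotes beside them and vehicle controls for each. Genotype with an assay that distinguishes one allele from two, which presence-or-absence PCR cannot do. Also stain wound edges for p21 protein at about 24 hours, tallying dermal and epidermal cells apart, so that any claim about closure is restricted to cells you actually removed.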